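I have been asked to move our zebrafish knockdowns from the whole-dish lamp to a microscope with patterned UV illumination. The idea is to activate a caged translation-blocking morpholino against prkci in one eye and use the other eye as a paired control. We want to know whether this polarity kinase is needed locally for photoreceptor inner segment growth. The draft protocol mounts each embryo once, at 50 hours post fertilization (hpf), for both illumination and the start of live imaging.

I will need to mount them twice. Aiming the light controls where the morpholino is released, but it does nothing to hasten the loss of kinase already made. Binding and depletion may take most of a day. With differentiation starting near 52 hpf, the draft could give me two matching eyes simply because both still contain the protein.

First, I will set illumination at onset minus about 22 hours, which is 30 hpf, and then return the embryos to the dark until imaging. The retina is still unlayered then, but its remaining kinase should probably carry it through much of that process.

Second, I will anneal the morpholino and its photocleavable sense strand at about 1:1. Illuminating whole embryos at 5 hpf on this microscope should reproduce the ordinary knockdown. Our lamp's exposure time will not transfer to different optics, so I must calibrate afresh.

Third, I will expose single eyes at 24, 30, 36 and 42 hpf and keep the latest time that produces a clear defect in a properly layered retina. The lag is not well characterized, so I will stain both eyes for the kinase at 52 hpf. Matching eyes tell me little unless the treated one has lost its protein.

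Fourth, I will keep injected siblings unexposed until fixation. The opposite eye cannot replace them, since it may receive scattered light as well as suffer slow leakage from the cage.

Fifth, I will count differentiated photoreceptors in each eye at four days, then calculate the apical fraction. That is the distance from the outer limiting membrane to the inner segment tip, divided by the distance from the outer plexiform layer to that tip.

Finally, if we must act at 50 hpf, I will use a kinase inhibitor, although adding it to the water sacrifices the paired eye.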